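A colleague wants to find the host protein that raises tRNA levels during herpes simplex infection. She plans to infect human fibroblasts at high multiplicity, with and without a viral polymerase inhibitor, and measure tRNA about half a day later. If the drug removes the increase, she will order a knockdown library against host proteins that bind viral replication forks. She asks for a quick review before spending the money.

I would hold the order, because the drug result cannot justify that library. Under conditions like these, polymerase inhibitors abolish tRNA induction by HSV-1. But a mutant lacking the transcriptional regulator ICP4 induces about as well as wild type without replicating its genome. She could end up screening fork proteins for a response that can occur without replication. My bet is that the drug leaves too little viral expression overall to set the response off.

She should run mock, wild-type, drug-treated and ICP4-mutant infections together. In each, she needs viral genomes by qPCR, total viral RNA against a spike-in standard, and precursor tRNAs, which rise much more than mature ones.

Induction by the mutant, with no gain in genomes, rules out a strict need for replication. Failure to induce would settle little, since the mutant also makes less viral RNA and is short of early and late proteins. My first try then would be varying the dose to match the viral RNA of an inducing infection.

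She should add the mutant now and, if it induces, choose a library that reaches beyond fork proteins.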